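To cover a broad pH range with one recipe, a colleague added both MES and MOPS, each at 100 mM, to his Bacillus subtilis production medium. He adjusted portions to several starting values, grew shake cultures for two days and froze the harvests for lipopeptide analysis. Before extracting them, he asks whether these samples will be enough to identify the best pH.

Every flask contains 100 mM MES, which can reduce B. subtilis lipopeptide titers severalfold. A uniform recipe may therefore have suppressed the entire series. Blends are untested and strains may differ, so he can check his mixture against MOPS at one starting pH.

He should repeat the screen with only 100 mM MOPS, monitoring pH and accepting somewhat looser control. Two days is also too short. Twice-daily samples over at least three days will help catch both late surfactin and any mycosubtilin peak that later fades.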